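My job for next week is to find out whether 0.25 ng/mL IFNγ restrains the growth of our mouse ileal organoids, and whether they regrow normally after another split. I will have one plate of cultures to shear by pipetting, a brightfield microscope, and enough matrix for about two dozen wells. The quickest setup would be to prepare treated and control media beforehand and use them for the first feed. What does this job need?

A rushed version could report "growth inhibition" when some of the treated fragments had simply never become organoids. In these cultures, IFNγ added within five minutes of mechanical passage can cut establishment at a dose they otherwise tolerate. Perhaps fresh wounds leave the stem cells vulnerable, or perhaps the cytokine has easier access just then. I don't have to settle that to plan the plate.

So the first feed must be ordinary growth medium. Ninety minutes is enough to avoid the loss at my dose. I'll take 24 hours, which fits a workable schedule.

On day 0, I'll seed everything from one suspension and count the fragments in each well. On day 1, I'll add IFNγ or vehicle, and on day 5 I'll remove it. On day 6, I'll measure individual areas and count viable organoids per seeded fragment. On day 7, I'll passage all groups at the same ratio, then count on day 10.

Regrowth makes stem cells relevant. Five days of IFNγ can lower the Lgr5-positive fraction, and I can't assume four days is safe, so I'll reserve wells to measure it. Adding 10 ng/mL IL-10 alongside would prevent that decline and raise counts after passage. But it also dampens IFNγ-driven cycling, and I've been asked about IFNγ alone. Nor would it protect against dosing at seeding. I'll leave it out.

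Do I need a timing comparison? Only if my conclusion comes to rest on timing. In that case I'd give triplicate wells from one passage IFNγ or vehicle, within five minutes or at 90 minutes, and compare day 6 yields per fragment. If only the immediate wells lost organoids, I'd keep the delay. If both did, I'd try a lower dose with the 24-hour wait.

That settles it: plain medium on Monday, and cytokine on Tuesday.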